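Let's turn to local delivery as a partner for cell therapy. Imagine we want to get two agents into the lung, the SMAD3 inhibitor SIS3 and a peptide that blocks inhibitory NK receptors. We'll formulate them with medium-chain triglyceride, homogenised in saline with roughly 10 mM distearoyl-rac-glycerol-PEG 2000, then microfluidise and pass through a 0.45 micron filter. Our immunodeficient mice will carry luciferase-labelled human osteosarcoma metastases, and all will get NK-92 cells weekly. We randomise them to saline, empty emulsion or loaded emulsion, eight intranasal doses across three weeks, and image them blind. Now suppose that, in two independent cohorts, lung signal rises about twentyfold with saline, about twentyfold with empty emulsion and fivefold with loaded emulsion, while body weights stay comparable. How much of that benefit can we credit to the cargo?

The empty emulsion is the arm to look at first. We are putting oil and a PEG-lipid surfactant into the airways eight times, so we might wonder whether the vehicle damages the epithelium it touches. For that to explain the benefit, the injury would have to slow tumour growth or suppress its light output, and it would do so with or without cargo. Yet mice given the same vehicle on the same schedule show the same twentyfold rise as those given saline, in both cohorts. Comparable weights also argue against substantial toxicity. Any local irritation that does occur therefore cannot account for the difference in tumour signal.

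We can credit essentially all of the measured benefit to the cargo. A fivefold rise against a twentyfold rise leaves the treated mice with about a quarter of the control signal, relative to baseline, or a reduction of roughly 75%. Taking light as a measure of tumour burden, that is about 2.3 doublings over three weeks instead of 4.3, so the metastases are still growing, at a little over half the rate. Randomisation, blinded imaging and replication give us good reason to trust the comparison.

Because the two agents were delivered together and every mouse received cells, the credit belongs to SIS3 and the peptide as a pair, added to NK-92 therapy. In that setting, we have a cargo that substantially slows lung metastatic growth.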